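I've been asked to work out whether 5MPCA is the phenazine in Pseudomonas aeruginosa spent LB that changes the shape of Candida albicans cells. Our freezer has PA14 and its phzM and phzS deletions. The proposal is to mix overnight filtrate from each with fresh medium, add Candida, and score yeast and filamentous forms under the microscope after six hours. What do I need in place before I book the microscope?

Above all, I need a liquid that really contains 5MPCA. Deleting phzS blocks its conversion to pyocyanin, so I'd expect it to pile up. But in one P. aeruginosa background at least, such mutants have no substantial amount in overnight LB supernatant. If ours is like that, unchanged Candida would tell me nothing about the compound. Other labs' results are mixed, so I have to measure our own material.

1. I'll request the E. coli producer as my default source. It constitutively expresses phzA-G, phzM and phzS with a frameshift at T998. I want that exact allele, since nobody has shown that leaving the gene out works as well.

2. I'll grow it and an empty-vector strain overnight in LB at 30 °C under selection, then filter both. The antibiotic will come along, so Candida must tolerate it.

3. Alongside the producer, I'll grow PA14 and the phzS mutant in my assay medium and filter early and overnight samples.

4. I'll look for 5MPCA in all of them by LC-MS at m/z 239.0815. This step decides everything, and a red tint is too crude to replace it.

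5. I'll confirm that Candida grows in empty-vector filtrate and note its shape there.

6. I'll run aerated dilutions that include half strength and above. Bacterial inhibition takes about that much, though I'll have to find the range for a fungus directly.

7. I'll try both filtrates with and without 5 mM dithiothreitol. It boosts activity against a K. pneumoniae strain, but I'll retain it for Candida only if it increases inhibition in producer filtrate and not in the control.

I'll report doses as filtrate fractions, because the mixture is crude and its concentration unknown. If our mutant shows plenty of 5MPCA, I'll score it against the phzM deletion. If it doesn't, I'll book the microscope for confirmed producer filtrate and its empty-vector partner.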